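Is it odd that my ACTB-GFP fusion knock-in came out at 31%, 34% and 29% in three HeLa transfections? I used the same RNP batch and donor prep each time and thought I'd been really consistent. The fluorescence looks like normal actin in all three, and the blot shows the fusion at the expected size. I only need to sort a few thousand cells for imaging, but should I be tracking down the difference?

No, that's very good reproducibility, and there's nothing to track down. Your results average about 31% with a spread of under three points either way, which small differences in cell density, cell cycle, delivery or gating would easily produce. With normal-looking actin and a fusion of the expected size, I'd go ahead and sort from whichever culture looks healthiest.

For the sort, I'd do the following:

- Wait until about a week after transfection, if you haven't already, so the cells have recovered and the signal has settled.
- Bring around a million cells, filtered and suspended in PBS with 2% serum and 1 mM EDTA, plus untransfected HeLa to set the gate. A 100 µm nozzle is a good, gentle choice.
- Gate on live single cells and take the middle of the GFP-positive population. The very brightest may have more tagged alleles, and a high proportion of tagged actin can affect filament behaviour.
- Collect more than you need, say 20,000 to 50,000 cells, into complete medium. It adds very little sorting time and lets you expand and freeze a stock.

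If you want to image straight from the sort, put about 5,000 to 10,000 cells in each well of a glass-bottomed 96-well plate, or up to twice that in an eight-well chamber slide. Give them 24 to 48 hours to spread and rebuild their stress fibres. Fibronectin coating helps if they're slow to attach to glass, and phenol red-free medium lowers the background for live imaging. For fixed cells, use 4% formaldehyde for 10 to 15 minutes, since methanol can dim GFP and spoils phalloidin staining.

A sorted pool is fine for most imaging, and you'd only need clones if your measurements depend on every cell having the same number of tagged alleles. When you write it up, you can report the efficiency as 31 ± 2.5% (mean ± SD, three transfections).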